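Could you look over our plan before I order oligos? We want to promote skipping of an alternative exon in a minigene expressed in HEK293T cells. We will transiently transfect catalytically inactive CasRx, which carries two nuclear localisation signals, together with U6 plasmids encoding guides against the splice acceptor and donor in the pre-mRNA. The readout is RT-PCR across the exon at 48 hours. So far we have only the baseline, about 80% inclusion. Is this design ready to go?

Most people would clone the spacers straight into the U6 vector, and here that is the right choice.

U6 becomes a problem when Cas13 has to work in the cytoplasm, for example to block translation or shield a miRNA site. Its transcripts stay mostly nuclear, leaving cytoplasmic protein short of guide. Those jobs call for a modified U1 cassette, which makes capped, exported guides. Your target, however, is pre-mRNA being spliced in the nucleus, and your CasRx is directed there too. Guide, protein and target already share a compartment, so exporting the guide would work against you.

Go ahead as follows:

1. Keep U6 and both nuclear localisation signals.
2. Clone several spacers covering the acceptor and donor, each after the direct repeat. Avoid long uridine runs, which terminate U6 transcription.
3. Transfect in triplicate alongside a non-targeting U6 guide, keeping DNA amounts equal.
4. Calculate inclusion as included product divided by included plus skipped product, and compare with that control.

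If skipping is weak, check protein expression and try shifting the spacers.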